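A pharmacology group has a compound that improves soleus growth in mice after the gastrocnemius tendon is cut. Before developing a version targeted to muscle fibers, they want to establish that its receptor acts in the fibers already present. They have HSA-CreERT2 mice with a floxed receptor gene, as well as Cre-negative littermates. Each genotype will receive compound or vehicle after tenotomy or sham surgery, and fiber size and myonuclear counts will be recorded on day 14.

The customary design maintains tamoxifen until harvest to keep the receptor deleted. Its flaw is that tenotomy activates satellite cells, whose progeny switch on HSA as they differentiate. They may lose the receptor as well, probably ahead of fusion.

To see the consequence, write the compound's benefit roughly as B = F + P, where F arises in existing fibers and P in progenitors. Deletion confined to fibers removes F. Deletion during overload removes F and an unknown part of P. The benefit could therefore vanish even if F were zero. Since fusion can account for more than half of overload growth, P cannot be assumed small.

Isolating F requires that tamoxifen act only while satellite cells are dormant. The cost is that fusion brings some receptor back. A fiber with N0 original nuclei and recombination efficiency e has (1 − e) × N0 intact ones. Growing to N1 nuclei adds another N1 − N0. Summing these and dividing by N1 gives an intact share of 1 − e × N0/N1.

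In practice, proceed as follows.

1. Complete five consecutive days of tamoxifen a fortnight before tenotomy, and never resume. The interval is a safety margin, to be extended for a long-lived receptor.
2. Verify loss and determine e in unoperated soleus, where incoming cells cannot confuse the result.
3. Insert sham and overloaded counts as N0 and N1, and map receptor RNA within fibers by in situ hybridization.
4. Calculate B from cross-sectional area, because weight also reflects fluid and connective tissue. Identify newly formed fibers in a day 7 subset, while they still express embryonic myosin.
5. Test sorted myogenic cells, differentiating ones included, between days 3 and 7. Prolong the washout if they show tamoxifen-dependent recombination. Evidence for progenitor deletion is thin and inconsistent across labs, which makes your own check necessary.

A lost benefit now points to existing fibers. A preserved benefit with considerable re-expression settles nothing. In that case, add a continuously dosed cohort, read as affecting both F and P, and a Pax7-CreERT2 cohort to probe P.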